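An enzymologist would naturally assume that NADH consumed by purified complex I measures complex I. In preparations from the yeast Yarrowia, however, a second enzyme can survive purification and use NADH too, lending activity to dead mutants. Deamino-NADH, which that enzyme barely touches, separates the two.

A clinical researcher might equally trust an antibody assay for the lipase inhibitor ANGPTL3. It detects both working three-chain assemblies and apparently inactive lone chains, whereas a design requiring multiple chains excludes the latter. In each field, an unselective signal makes the target seem more plentiful.

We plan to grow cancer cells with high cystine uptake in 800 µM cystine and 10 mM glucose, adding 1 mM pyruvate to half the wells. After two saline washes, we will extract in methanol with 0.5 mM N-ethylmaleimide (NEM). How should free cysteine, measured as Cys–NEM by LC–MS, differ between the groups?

Look for another contributor to the signal, because one that grows as the target shrinks can cancel the change.

| Case | Wanted | Also counted |
|---|---|---|
| Enzyme | Complex I activity | Contaminant activity |
| Serum | Assemblies | Lone chains |
| Cells | Free cysteine | Pyruvate-bound cysteine |

Expect Cys–NEM to fall little, if at all, wrongly implying that pyruvate sequesters nothing. The match is imperfect, because here the reagent converts the extra material into the target. Capping free cysteine makes the pyruvate adduct, 2MTDC, dissociate, so more selective detection of Cys–NEM cannot help.

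Even mild NEM extraction therefore gives free plus reversibly bound cysteine. To compare the free pool:

- Extract parallel wells in 500 µL of 80% methanol without NEM.
- Measure 1DC and 3GC, the irreversible cysteine–triose phosphate conjugates made before harvest, as fold changes using labelled standards.
- Measure 2MTDC in an unspiked aliquot, since NEM-quenched standards would disturb it.
- Confirm that triose phosphates are steady before attributing lower conjugates to sequestration.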